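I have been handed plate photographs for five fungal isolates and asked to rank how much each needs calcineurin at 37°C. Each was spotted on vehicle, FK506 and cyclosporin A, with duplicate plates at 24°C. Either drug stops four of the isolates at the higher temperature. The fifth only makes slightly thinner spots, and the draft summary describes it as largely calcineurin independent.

First I need to delete the catalytic subunit, and I should expect that to hurt the fifth isolate more than either drug did. The drugs bind different partners, FKBP12 and cyclophilin A, but each must get in, stay in and find enough partner. Both can fall short in one strain. The other four isolates only show that the stocks work.

I will make two independent mutants per background, ideally complemented at the native locus, and spot fivefold dilutions for 48 hours at both temperatures. Losing n spots against the untreated parent means roughly a 5^n-fold reduction, allowing for any defect at 24°C. If the untreated mutant grows worse than the drugged parent, inhibition was probably incomplete.

The fifth isolate's mutants might still outgrow the other mutants on agar. That advantage can disappear in liquid, so my ranking must wait for triplicate shaken cultures, followed at both temperatures for up to 96 hours.

The evidence for such gaps is too thin to supply a correction factor. For now, I will call the drug effect a probable lower bound.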